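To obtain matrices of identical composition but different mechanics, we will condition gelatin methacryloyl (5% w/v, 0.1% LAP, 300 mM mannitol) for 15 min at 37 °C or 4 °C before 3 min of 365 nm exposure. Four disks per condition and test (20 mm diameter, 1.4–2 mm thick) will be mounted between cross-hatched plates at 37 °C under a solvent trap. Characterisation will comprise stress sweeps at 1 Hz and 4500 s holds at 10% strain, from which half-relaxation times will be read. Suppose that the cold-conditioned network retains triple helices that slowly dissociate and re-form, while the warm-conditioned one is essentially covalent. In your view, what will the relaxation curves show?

The 10% hold deserves a look, because the stiffer, helix-rich gel may leave its linear range earlier than the warm-conditioned one. To manufacture the contrast, however, that strain would have to damage an otherwise elastic network or make it slip. Crosslinked gelatin generally tolerates considerably more shear before rupture, and the cross-hatched plates guard against slip. Modest nonlinearity could hasten the release of helices, shifting the measured time, but those reversible junctions are the very difference being tested. The qualitative comparison therefore holds, with times quoted as applying at 10% strain.

I expect the cold-conditioned disks to start at a higher stress and relax substantially over a broad range of times, as loaded helices dissociate and re-form in unstressed arrangements. Their stress should approach a nonzero plateau carried by the methacryloyl crosslinks, crossing half its initial value if enough of the load is shed within the hold. The warm-conditioned disks should start lower and stay nearly flat, so their half-relaxation time should be reported as not reached within 4500 s.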